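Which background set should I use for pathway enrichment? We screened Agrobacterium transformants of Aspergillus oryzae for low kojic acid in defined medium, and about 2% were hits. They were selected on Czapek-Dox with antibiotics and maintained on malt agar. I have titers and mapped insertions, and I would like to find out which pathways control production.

Most people would run all the hits against the genes the library could have disrupted. That may highlight amino acid or vitamin synthesis simply because starving cultures make little product.

Czapek-Dox selection does not exclude auxotrophs. Untransformed hyphae and bacteria may feed them, though that mechanism is unconfirmed, and malt agar preserves them. Your screen then concentrates them. Their share of hits is f × p / h, where f is their library frequency, p their chance of scoring and h the hit rate. If f were 0.4% and p near one, they would make up a fifth of your list.

Measure this before running the enrichment. Single-spore each hit on rich medium and confirm that bacteria are absent. Spot equal numbers of washed spores separately on rich agar, antibiotic-free Czapek-Dox and screening medium, with parent controls, and score after a week. For strains needing rich medium, try pooled and then individual nutrients, plus ammonium in place of nitrate. Check whether rescue restores both biomass and kojic acid. Then analyze nutritional mutants, generally poor growers and normal growers separately.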